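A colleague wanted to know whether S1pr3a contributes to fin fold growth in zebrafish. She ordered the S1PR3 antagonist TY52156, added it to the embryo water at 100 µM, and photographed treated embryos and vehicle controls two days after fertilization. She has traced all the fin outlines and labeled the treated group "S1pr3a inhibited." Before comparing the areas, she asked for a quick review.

The S1PR3 label comes from mammals, and these are fish. At 100 µM, TY52156 appears selective for zebrafish S1pr1, so her column may name the wrong receptor. Other labels mislead too: at 50 µM, VPC23019 seems to block S1pr1, S1pr2, S1pr3a and S1pr5a, while JTE013 leaves S1pr2 overexpression unrescued. The evidence is thin, so she should inject each receptor's mRNA into separate one-cell embryos, give drug or vehicle from 5.5 to 24 hours, and count abnormal embryos. Her label is justified only if the drug rescues the S1pr3a group alone.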